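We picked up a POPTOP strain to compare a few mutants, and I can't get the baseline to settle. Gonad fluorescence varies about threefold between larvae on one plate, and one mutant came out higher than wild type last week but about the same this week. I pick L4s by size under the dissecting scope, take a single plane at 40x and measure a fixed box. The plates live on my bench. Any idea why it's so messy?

Staging is the likeliest problem. POPTOP expression around the gonad changes during L4, and size is a poor guide to age, especially in mutants. Bench temperature adds to this by shifting growth from week to week. Keep all strains at 20°C, unstarved for at least two generations, start from a two-hour egg lay, and choose one substage by vulval shape under DIC, such as the Christmas tree stage.

The measurement probably contributes too, since a single plane and fixed box capture different cells in each worm. Take stacks at 1 µm steps, outline the same cells or structure, and measure summed intensity minus background. Keep acquisition settings fixed and avoid saturation.

For a quick diagnosis, image 20 wild types and plot intensity against vulval substage, then refocus and reimage several. A trend with substage points to timing, while disagreement between repeat images points to focus. If large differences remain, check that the transgene is integrated and homozygous, particularly after crosses, and thaw fresh stock if expression is patchy.

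I wouldn't call that mutant either way yet. Image about 20 per genotype alongside wild type on three separate days, measure blind, and treat each day as a replicate. Some spread between animals will remain, but a real difference should keep its direction.

Even then, brighter needn't mean more Wnt signaling, since POPTOP in the L4 gonad can also rise when signaling weakens and POP-1 stays nuclear. That doesn't hold everywhere, so check which way reducing the activator LIT-1 moves your signal, and look at POP-1 localization and cell fate before calling a gene an activator or inhibitor.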